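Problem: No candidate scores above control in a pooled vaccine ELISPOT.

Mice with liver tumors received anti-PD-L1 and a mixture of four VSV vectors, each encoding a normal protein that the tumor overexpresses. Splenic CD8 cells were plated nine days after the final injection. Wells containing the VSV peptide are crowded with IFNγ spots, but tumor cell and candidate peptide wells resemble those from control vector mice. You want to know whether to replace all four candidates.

Remedy: Keep them until you have tested later. Day 9 suits antiviral T cells, but self-antigen responses can grow for weeks while those contract. At a quarter dose, an immunogenic candidate may still be invisible.

Repeat with the deciding harvest about 30 days after the final injection, including irrelevant-antigen vector controls matched for total dose, antibody and harvest day. Keep candidates that exceed those controls, and retest negatives singly at full dose. Evidence for this timing is limited, so sample later again if counts are borderline but climbing.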